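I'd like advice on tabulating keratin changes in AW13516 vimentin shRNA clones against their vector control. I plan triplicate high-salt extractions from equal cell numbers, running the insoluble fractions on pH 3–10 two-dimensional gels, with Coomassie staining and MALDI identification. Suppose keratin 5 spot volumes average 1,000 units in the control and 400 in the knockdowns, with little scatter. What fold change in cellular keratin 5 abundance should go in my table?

Your gels measure keratin 5 in the insoluble fraction, so the question is whether that fairly represents the whole cell. Losing vimentin could conceivably make keratin more soluble, letting it wash out without any fall in abundance. However, keratins in interphase epithelial cells are overwhelmingly insoluble in detergent and high salt, with a soluble pool of roughly 5% or less. To turn 1,000 units into 400 at constant abundance, that pool would have to rise to over 60%. That would mean wholesale filament disassembly, which is unlikely because keratins form their own network and do not need vimentin to assemble. Even a doubling of the soluble pool would only move the true ratio from 0.40 to about 0.42.

Keratin 5 could also shift between charge isoforms, making one spot shrink while its neighbours grow. It focuses well within pH 3–10, though, so summing the spots that MALDI identifies as keratin 5 covers this. Starting from equal cell numbers gives you the right denominator, provided you load the same proportion of each extract.

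I would enter a fold change of 0.40 for knockdown relative to vector control, which is a 2.5-fold decrease, or 60% less keratin 5 (log2 ratio −1.32). State in the legend that it was measured in high-salt-insoluble fractions from equal cell numbers. It is a sound estimate of the change in cellular keratin 5 abundance.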